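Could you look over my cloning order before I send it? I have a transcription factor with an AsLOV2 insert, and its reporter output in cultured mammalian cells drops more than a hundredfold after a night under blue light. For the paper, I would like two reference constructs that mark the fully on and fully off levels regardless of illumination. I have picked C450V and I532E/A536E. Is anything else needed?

Your signal accumulates all night, so any remaining light sensitivity can become a large difference. Both chosen mutants may still switch around twentyfold, making them unreliable endpoints. Order Q513L as your first dark reference, since it interferes with transmission from flavin to Jα helix, and treat I532E/A536E as only partly lit. Give the mutants, parent and AsLOV2-free factor the full overnight exposure, with dark duplicates. After subtracting plain-cell fluorescence, keep Q513L only if both readings resemble the unlit parent's. Findings elsewhere are inconsistent, which makes that test essential.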